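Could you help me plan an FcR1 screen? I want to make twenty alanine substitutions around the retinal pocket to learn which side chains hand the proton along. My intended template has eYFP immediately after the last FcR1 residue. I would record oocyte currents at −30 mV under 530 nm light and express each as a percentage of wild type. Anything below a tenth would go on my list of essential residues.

Oocyte photocurrent comes from working pumps at the cell surface, so it reflects the construct as well as the mutation. Your direct fusion leaves wild-type FcR1 weak or silent, making those percentages unreliable. Unmodified protein can appear inactive too.

Add an N-terminal targeting leader and put the Kir2.1 trafficking signal before eYFP. The signal recovers current, and the combination performs best. Check this against untagged and directly tagged wild type, with the same leader and oocyte batch. Once it reproducibly beats the direct fusion, use it for all twenty substitutions, verifying surface expression before listing any as essential.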